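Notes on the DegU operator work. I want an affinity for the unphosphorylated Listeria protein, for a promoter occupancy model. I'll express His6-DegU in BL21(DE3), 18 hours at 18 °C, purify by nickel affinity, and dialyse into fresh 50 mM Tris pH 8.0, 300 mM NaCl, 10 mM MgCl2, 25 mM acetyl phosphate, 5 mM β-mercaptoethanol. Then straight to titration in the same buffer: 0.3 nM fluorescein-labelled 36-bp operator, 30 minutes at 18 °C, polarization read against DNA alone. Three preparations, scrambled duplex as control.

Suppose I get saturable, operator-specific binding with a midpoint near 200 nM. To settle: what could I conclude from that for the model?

My first question is which form of DegU would actually be in the well. It could pick up phosphate in E. coli, from cellular acetyl phosphate or a noncognate kinase. But aspartyl phosphates are labile, so I'd expect much of that to disappear during purification and dialysis, provided nothing replenishes it.

Here the buffer does replenish it. Acetyl phosphate at 25 mM with 10 mM MgCl2 is a standard recipe for phosphorylating response regulators, whose receiver domains catalyse the transfer to their own aspartate without a kinase. The protein spends hours in this mixture and is then titrated in it. Acetyl phosphate does hydrolyse, but it starts fresh and in enormous excess, so I can't count on its being gone. I'd expect a substantial, though unknown, fraction of DegU to be phosphorylated.

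Would that be enough to matter? Phosphorylation commonly promotes dimerisation and tightens operator binding in these regulators. As an illustration, if only a tenth were phosphorylated and that fraction bound with a midpoint of 20 nM, I'd see about 200 nM even if the rest bound nothing. The scrambled duplex would still show specificity, and three preparations would agree because they share the buffer. Unphosphorylated DegU may well bind too, but this curve can't separate its contribution.

I could therefore conclude only that DegU binds this operator specifically, with an apparent midpoint near 200 nM under phosphorylating conditions. I wouldn't enter that as the unphosphorylated affinity, which is probably weaker, or as the affinity of fully phosphorylated protein. I'd dialyse and titrate without acetyl phosphate, keeping the magnesium and matching ionic strength, and confirm the absence of phosphorylation on a Phos-tag gel using unheated samples. A parallel acetyl phosphate-treated portion would show the shift, and a mutant lacking the acceptor aspartate would provide a cross-check. The donor-free wild-type value is the one for the model.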